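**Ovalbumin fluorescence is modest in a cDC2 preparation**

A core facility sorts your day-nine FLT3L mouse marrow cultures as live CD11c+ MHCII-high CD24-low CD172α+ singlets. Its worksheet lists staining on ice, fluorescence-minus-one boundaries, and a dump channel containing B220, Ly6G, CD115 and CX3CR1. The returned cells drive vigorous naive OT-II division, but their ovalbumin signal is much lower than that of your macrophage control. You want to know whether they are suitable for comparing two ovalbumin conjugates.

**Assessment:** The preparation is suitable. Modest capture together with strong priming is normal for cDC2s.

Results from FLT3L cultures become misleading when the cDC2 gate retains CD115+ CX3CR1+ precursors. These can form around half the gate, raising its average uptake while contributing little priming. Here, both markers are in the dump channel, and cold staining has protected CD115. The facility has therefore already excluded those cells. No additional purification is needed, and you can attribute the measurements to cDC2s.

**Procedure:** Run the conjugate comparison in the ordinary way.

1. Request the same sort for each independent culture. Count viable cells on receipt and distribute equal numbers between the conjugates.
2. Match the ovalbumin concentrations and account for any difference in fluorescent labelling, so that a brighter reagent is not mistaken for better capture.
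3. Incubate for one hour at 37°C, with duplicate tubes at 4°C and a tube without antigen. Use a fluorophore that is distinguishable from the sorting antibodies.
4. Wash in cold buffer and acquire all samples at the same settings. Subtract each conjugate's cold-control fluorescence from its warm value. The macrophages show that the reagent works, but cDC2s need not match them.
5. Pulse further cells with each conjugate, wash well, and titrate them against 25,000 naive OT-II cells. Include unpulsed cells, then assess division and survival after three to five days.
6. Compare conjugates within each culture, and list the dump antibodies in your methods so that readers can see how the cells were defined.

**Interpretation:** A reproducible difference can be read as a difference in how cDC2s handle the conjugates. Do not loosen the sort to recover brighter cells, as that would risk admitting the precursors it currently removes.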